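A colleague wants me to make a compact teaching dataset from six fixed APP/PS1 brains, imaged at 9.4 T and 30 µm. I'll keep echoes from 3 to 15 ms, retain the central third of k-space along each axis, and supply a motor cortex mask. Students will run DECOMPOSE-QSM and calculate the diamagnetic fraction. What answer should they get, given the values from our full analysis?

Keeping a third of k-space triples the voxel width, so the students will be fitting data in which the smallest structures are no longer distinct. Whenever signals merge before a model separates them, the shares it returns can change. Taking a ratio protects me only if both parts change by the same factor.

At 90 µm, most plaques occupy just part of a voxel. They are mainly diamagnetic, and watering them down while undersampling their fields is probably what upsets the split. In this kind of cortex, diamagnetic magnitude declines and the paramagnetic mean actually climbs. The students should get a lower fraction than ours. With our values as the key, I'd mark correct work wrong, or they'd decide that their brains held more iron.

I need to build the key from the compact data. I'll repeat unwrapping, background removal, per-echo inversion and decomposition, leaving kernels at their original physical dimensions, since block-averaging our maps would hide the reconstruction effect. I'll add 45 and 60 µm versions and give the class a plot of both components, explaining that any paramagnetic rise along it comes from the same tissue with no iron added.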